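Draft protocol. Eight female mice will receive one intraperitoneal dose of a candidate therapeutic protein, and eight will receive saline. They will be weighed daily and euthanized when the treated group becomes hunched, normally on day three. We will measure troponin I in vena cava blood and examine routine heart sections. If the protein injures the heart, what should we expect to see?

Comments. A single event starts the process, and nothing is sampled for three days. Over such a gap, a signal can appear and be erased. After a local chemical lesion in rat orbitofrontal cortex, for example, serotonin plunges but can recover within months, probably through fibre regrowth, so a late assay makes a successful lesion look failed.

Here you could see normal troponin even without recovery. It can be high while mice look well and normal once they sicken, probably because leakage subsides and the blood clears. You might therefore declare a damaged heart unharmed.

1. Add groups at about 24 and 48 hours, and at 6–8 hours if possible, each with saline controls bled identically.
2. Compare these times to check your model's pattern. Labs disagree on whether troponin falls after 36 hours or remains raised at 48.
3. Fix some heart in glutaraldehyde for electron microscopy, since routine sections can look normal despite injury.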